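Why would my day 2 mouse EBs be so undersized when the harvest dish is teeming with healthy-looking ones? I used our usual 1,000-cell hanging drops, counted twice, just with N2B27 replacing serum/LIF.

Most likely each drop made several small EBs instead of one, sharing your 1,000 cells between them. Serum/LIF drops usually give a single EB, but in N2B27 drops the cells often gather into separate clusters of unequal size, which would explain both the small EBs and the crowded dish. Four equal EBs from one drop would each have about 63% of the usual diameter.

Divide your EB count by the number of drops harvested. Anything well above one supports this, and looking at ten undisturbed drops next time will settle it. If they hold single EBs that multiply on collection, you're breaking them, so use wide-bore tips and pipette gently. Slower growth in N2B27 without LIF may contribute to the size, but wouldn't give you extra EBs.

The most reliable fix is an ultra-low attachment U-bottom 96-well plate, whose curved wells bring the cells together. Seed 1,000 cells in 40 to 50 µl per well, spin at 200 g for 3 minutes, and check for single aggregates at 24 hours. If you need hanging drops, try 20 µl with about 0.25% methylcellulose, alongside a few serum/LIF drops as a control.

Hold off on seeding more cells until you have one EB per drop and can judge its size. I'd also remake this batch for any comparison with earlier runs, since starting size affects differentiation.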